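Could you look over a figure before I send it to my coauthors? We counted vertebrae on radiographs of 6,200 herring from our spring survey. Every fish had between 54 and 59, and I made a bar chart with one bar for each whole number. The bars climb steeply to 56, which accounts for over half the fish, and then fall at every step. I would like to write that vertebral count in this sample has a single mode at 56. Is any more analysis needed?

Your sentence is fine as it stands. I would hesitate if the single peak came from a smoothed picture of a continuous measurement, such as body length drawn with default `vioplot`. Smoothing spreads each observation over its neighbours and can fill the valley between two real peaks, even with tens of thousands of fish. Your chart gives each of six possible values its own bar. The heights are the actual tallies, so no valley can have been filled in.

Finish it in the ordinary way. Confirm that the bars add up to 6,200, print the number of fish above each, and say in the caption that these are raw frequencies. In the text, give the mode, the percentage of fish at that value and the range. There is no reason to add a density curve or a dip test, and so many tied values would distort that test anyway.

Keep the claim about vertebral counts, as you have done. Different stocks can share the same commonest count, so the chart does not establish that the fish belong to one stock.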